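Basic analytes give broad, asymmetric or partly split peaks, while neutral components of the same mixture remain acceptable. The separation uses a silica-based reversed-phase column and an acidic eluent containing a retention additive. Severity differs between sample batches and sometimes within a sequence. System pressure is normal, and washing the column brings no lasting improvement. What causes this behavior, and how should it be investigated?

The likeliest cause is a mismatch between the sample solvent and the eluent. Protonated bases depend on additive adsorbed on the stationary phase for their retention. A plug of organic solvent, notably methanol with dilute hexafluorophosphate, probably disturbs that equilibrium locally, so parts of the band travel at different speeds. Neutrals barely depend on the additive and can look normal. Differences in residual solvent would explain the batch variation, and washing cannot help because each injection recreates the problem.

Three other causes are worth considering, in this order:

- Sample pH or salts may overwhelm the eluent's buffering or compete with the additive. Match the sample pH to the eluent, and dilute or desalt.
- The bases may be overloaded, which happens at much lower masses than for neutrals. Inject less or increase the ionic strength.
- Additive coverage may be unstable, particularly after washes or gradients. Prepare fresh eluent, control the temperature and equilibrate until retention is constant, allowing at least 20 to 50 column volumes.

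Start by comparing triplicate injections of a standard in eluent, the same standard in the actual sample solvent, and a troublesome sample, keeping concentration and volume equal.

- If only the standard in eluent looks good, the diluent is responsible. Evaporate and redissolve samples in eluent, or dilute with its aqueous component if the bases are volatile.
- If both standards look good, investigate sample pH and matrix, and try solid-phase extraction.
- If all look poor but sharpen on tenfold dilution in the same solvent, suspect overload.
- If retention drifts across the standards in eluent, check equilibration and eluent preparation.

Reducing injection volume can help, but alone it is an unreliable test, since it lowers solvent and analyte load together. With only around 5 mM hexafluorophosphate, even 1 µL of methanol can give shapes that change between injections. If that describes your eluent, try about 20 mM, readjust retention with organic content, and overlay about six injections to check that this is enough for your analytes.

If even a dilute standard in fresh eluent remains poor, try a new, high-purity, endcapped column, as exposed silanols selectively affect bases. Where the sample solvent cannot be changed and more additive does not help, consider a mixed-mode cation-exchange column, or HILIC for samples in acetonitrile.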